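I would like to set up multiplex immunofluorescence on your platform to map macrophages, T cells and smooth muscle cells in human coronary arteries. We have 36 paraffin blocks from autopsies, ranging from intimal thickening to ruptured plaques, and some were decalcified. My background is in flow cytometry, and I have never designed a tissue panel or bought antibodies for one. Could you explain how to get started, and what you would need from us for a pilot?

Start with a six-block pilot spanning your lesion types, including two decalcified blocks. I would use CD68 (PG-M1) for macrophages, CD3 (SP7) for T cells, alpha-smooth muscle actin (1A4) and DAPI.

Buy antibodies validated for human paraffin sections, confirming detection chemistry with us first. Titrate each alone on tonsil, then artery, before combining. As in flow, include single-stain and unstained controls. Elastin and ceroid autofluoresce strongly, so put CD3 in far red.

Please send us:

- Ten freshly cut 4 µm sections per block on charged slides, plus an H&E.
- Postmortem intervals, fixation times and decalcification methods.
- Your main comparisons and confirmation of ethical approval.

EDTA usually preserves staining, whereas acid can weaken it and make calcified plaques look falsely uninflamed. Chromogenic staining is the fallback for difficult blocks.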